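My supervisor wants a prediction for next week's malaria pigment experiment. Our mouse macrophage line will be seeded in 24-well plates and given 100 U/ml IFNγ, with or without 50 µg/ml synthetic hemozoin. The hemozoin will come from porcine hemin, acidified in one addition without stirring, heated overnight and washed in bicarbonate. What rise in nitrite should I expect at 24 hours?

I can't predict from the concentration alone, because this is a suspension, and micrograms say nothing about how the solid is divided up. Solids that crash out of solution usually form many tiny crystals. Those can be more active per unit mass, probably because more of the material lies at a surface.

Our single unstirred addition is likely to give aggregates of 0.06–0.14 µm crystallites, whereas the parasite's crystals are 0.5–1 µm. So I expect about three times the IFNγ-only nitrite. Parasite-sized synthetic crystals would give about twice, meaning that half of our increment would come from the way we made the batch. I can't divide that out by surface area, since a tenfold change in size moves the response far less than tenfold.

I'll tell her that threefold is a prediction for nanocrystals, and propose making the right size: stirred dissolution, stirred dropwise acidification over 20 minutes, and 18 hours at rest at 70°C. We should require 0.8–1.0 µm crystals in electron micrographs. Neither figure predicts natural pigment, which bears lipids and can exceed acid-precipitated hemozoin. For that number, we need to run it beside the checked batch, matched for heme.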